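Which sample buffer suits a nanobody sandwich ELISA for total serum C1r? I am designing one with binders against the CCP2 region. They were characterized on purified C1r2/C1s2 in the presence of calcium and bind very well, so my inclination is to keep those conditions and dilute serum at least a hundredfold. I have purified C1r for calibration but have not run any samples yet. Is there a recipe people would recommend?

Almost all the C1r in serum is bound up with C1s and C1q in C1, a complex that depends on calcium. Keeping calcium therefore preserves the very structure that probably blocks your epitopes. Your binding data cannot exclude this, because they involve no C1q and only one nanobody at a time. Equilibrium arithmetic may predict that a hundredfold dilution frees enough C1r, yet serum can still give next to nothing.

Use 5 mM EDTA in PBS with 0.5% BSA and 0.05% Tween-20, without added calcium. Start serum at 1:100, which turns 50 µg/mL into 500 ng/mL, and continue diluting in that buffer until you reach your calibration range. Treat the calibrator identically. Give the samples two hours on the coated plate at 37 °C before washing and adding the detector.

The evidence here is narrow and does not guarantee complete recovery. Check that omitting EDTA lowers the signal from serum but not from purified C1r, that treated serum agrees with matched EDTA plasma, and that C1r-depleted serum and purified C1s stay near blank. Keep separate, untreated aliquots if you also want to measure intact C1 or its activity.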